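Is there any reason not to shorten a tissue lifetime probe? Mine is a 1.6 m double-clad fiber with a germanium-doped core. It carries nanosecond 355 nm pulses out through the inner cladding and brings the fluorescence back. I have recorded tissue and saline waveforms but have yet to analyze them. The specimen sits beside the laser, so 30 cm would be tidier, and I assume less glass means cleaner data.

Leave it long. The fiber's own fluorescence overlaps tissue spectrally, but it originates mostly where the laser enters, so trimming removes little. Your present length brings tissue light back about 16 ns after that flash. At 30 cm, you would have only 3 ns, and they would merge.

Start your analysis window in the trough before the tissue pulse, cover five to seven lifetimes, and calculate from that window alone. Few setups have been checked, so make sure your saline trace is level there. If it still slopes, add length or subtract it.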